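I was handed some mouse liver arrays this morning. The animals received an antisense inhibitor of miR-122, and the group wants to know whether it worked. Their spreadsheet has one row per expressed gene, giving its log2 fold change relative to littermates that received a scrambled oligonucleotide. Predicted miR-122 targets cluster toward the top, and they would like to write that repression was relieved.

Before agreeing, I should remember when high targets mislead. That happens when a family's targets are compared with other genes inside a single profile. Such sets tend to have long, GC-poor 3′UTRs, and their miRNAs are not detectably scarcer than those whose targets sit in the middle.

These numbers, though, are fold changes against control littermates. Every gene is being compared with itself, so whatever makes it high or low at baseline is on both sides of the ratio. A rise here can be read as lost repression, and I can do the ordinary analysis.

I will take the conserved TargetScan targets of miR-122 and test whether their fold changes exceed those of the other expressed predicted targets, using a one-sided Wilcoxon rank sum test. Then I will repeat that with random sets of equal size and with unrelated seed families, to see whether the rise is selective. If miR-122 stands out, their sentence can stay. I will add that arrays cannot show any purely translational effect.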